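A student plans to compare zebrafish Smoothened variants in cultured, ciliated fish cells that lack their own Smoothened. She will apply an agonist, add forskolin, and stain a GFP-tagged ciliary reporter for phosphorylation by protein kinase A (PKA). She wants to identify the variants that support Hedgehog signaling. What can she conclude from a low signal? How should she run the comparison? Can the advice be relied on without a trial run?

A hasty analysis would label every low-signal variant active, and could include some that induce no transcription.

**What does a low signal establish?** It shows reporter suppression. In mouse fibroblasts with inducible Smoothened and the agonist SAG, W622A/R632A/R633A suppresses the reporter without inducing Gli1. A635S is impaired on both, so transcriptionally silent mutants need not behave alike.

**How should she compare variants?** She should measure the reporter and gli1 mRNA, with and without agonist, beside null and wild-type cells, and check that ciliary Smoothened levels match. For imaging, she should outline cilia on GFP, subtract local background from both channels, and divide the phosphorylation signal by GFP.

**Which parts need no trial?** The paired measurements, controls and calculation can be adopted directly. The doses and mutant behavior need checking, because fish cells are beyond what is established and labs' results differ. Her pilot should find an intermediate, H89-sensitive forskolin response without agonist, then show that agonist separates wild type from null. Once it does, she should report both readouts and judge activation by gli1.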